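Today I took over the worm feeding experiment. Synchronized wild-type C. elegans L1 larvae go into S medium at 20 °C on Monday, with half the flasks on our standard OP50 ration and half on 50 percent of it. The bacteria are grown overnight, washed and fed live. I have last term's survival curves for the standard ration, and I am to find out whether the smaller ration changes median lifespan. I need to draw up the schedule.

Will the larvae grow up on half the food? I would doubt it with heat-killed bacteria, since heating probably destroys nutrients that larvae need, and even a twofold dilution can arrest them as dauers. In that case I would restrict only adults, or run a pilot first. But our OP50 is fed live, and larvae tolerate far greater dilution of live food, so halving leaves plenty of margin. I will start both groups from L1 on Monday as planned, note when they reach adulthood as I always do, and score survival on the usual schedule.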